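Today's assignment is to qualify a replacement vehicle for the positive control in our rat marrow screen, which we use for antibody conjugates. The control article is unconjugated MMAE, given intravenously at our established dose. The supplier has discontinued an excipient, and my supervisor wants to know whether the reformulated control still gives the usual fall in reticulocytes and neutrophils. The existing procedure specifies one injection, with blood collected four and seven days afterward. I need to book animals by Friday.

Is a week long enough? It wouldn't be if I were asking whether neutrophil proteases make a conjugate more toxic by cutting its linker. That effect appears to be delayed, and I'd want matched conjugates dosed weekly four times, with the main readout between days 22 and 29. But this control is free drug, with no linker to cut. It acts directly on dividing marrow cells, and its effect shows within days. The existing procedure is right.

I'll book four groups, covering each vehicle alone and each with the control article, at our normal group size. Before dosing, I'll have the concentration of both solutions verified, since precipitation or adsorption could mimic a weaker response. Each rat gets one injection and the two scheduled bleeds.

I'll compare absolute counts with the corresponding vehicle group, then compare the size of the fall between formulations. If the new vehicle does nothing alone and the reformulated control meets our existing acceptance range, I'll sign off on the change.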